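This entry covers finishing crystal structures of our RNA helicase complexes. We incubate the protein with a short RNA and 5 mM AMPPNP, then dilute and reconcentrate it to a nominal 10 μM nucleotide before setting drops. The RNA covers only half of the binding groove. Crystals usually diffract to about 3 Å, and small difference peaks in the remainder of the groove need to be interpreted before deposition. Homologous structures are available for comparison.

1. Count AMPPNP as a candidate at 5 mM, because an unfilled RNA groove may retain it through dilution.
2. Fit it first into isolated, nucleotide-sized peaks, since a homolog's nearby flexible domain does not establish identity. Try protein or RNA first for large or chain-connected density.
3. Check base stacking, phosphate contacts and an omit map, and compare crystallization additives, because sulfate can mimic phosphate.
4. Record a sound fit as a probable incubation artifact, stating the concentration, so that nobody infers a mechanism.
5. Repeat without AMPPNP where possible, because such retention is poorly documented.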